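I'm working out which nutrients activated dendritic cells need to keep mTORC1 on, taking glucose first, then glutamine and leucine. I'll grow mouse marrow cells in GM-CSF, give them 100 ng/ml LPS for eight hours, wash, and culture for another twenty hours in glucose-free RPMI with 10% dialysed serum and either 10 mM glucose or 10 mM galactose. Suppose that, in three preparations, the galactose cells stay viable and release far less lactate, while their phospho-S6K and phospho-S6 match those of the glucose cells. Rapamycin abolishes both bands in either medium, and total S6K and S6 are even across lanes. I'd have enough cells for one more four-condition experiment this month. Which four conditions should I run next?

The drop in lactate tells you that galactose really did reduce glycolytic flow, and dialysed serum makes substantial glucose carryover unlikely. The cells stayed viable and the total proteins were even, so neither selective survival nor loading is a good explanation for the matching bands. Phospho-S6 can have other inputs, but phospho-S6K agrees with it and rapamycin removes both. With three preparations, I'd accept that mTORC1 stays on despite much slower glycolysis.

The tempting step is to cross glucose off and move to the amino acids. However, galactose is converted to glucose-6-phosphate and feeds the same pathways. Cells can signal sugar availability to mTORC1 through glycolytic intermediates as well as energy status, and a trickle might maintain both while yielding little lactate. Your result therefore fits cells that need no added sugar and cells that need only a little. You haven't yet taken sugar away.

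That gap deserves one of your four places. Repeating galactose or rapamycin would mostly confirm what you know. Removing glutamine and leucine together could reveal redundancy, but that matters only if neither single withdrawal works. Lingering activation from LPS doesn't need its own condition either, since every group gets the same stimulus and you're asking what sustains the response.

The main risk is that activated cells which tolerate galactose may die without any sugar, and dying cells would lose phosphorylation for an uninteresting reason.

I'd run complete medium with 10 mM glucose, medium with neither glucose nor galactose, glucose medium without glutamine, and glucose medium without leucine. Make all four from the same deficient RPMI base with dialysed serum, keeping your present timing and blots. Measure viability in each at harvest, and don't read lost signal as a nutrient requirement where survival has fallen substantially. I'm confident this is the best use of your cells, though much less sure which withdrawal will turn mTORC1 off.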